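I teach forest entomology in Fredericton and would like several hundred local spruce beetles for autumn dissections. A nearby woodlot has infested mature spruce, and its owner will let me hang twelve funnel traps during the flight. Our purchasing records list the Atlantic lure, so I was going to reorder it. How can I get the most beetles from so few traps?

Bait with MCOL, seudenol and spruce terpenes, and leave frontalin out. This combination follows the pheromone output of eastern spruce beetles. The frontalin-based Atlantic lure matches them poorly, even though it is sold for your region, and you can expect several times as many beetles by switching. The gain varies and has had little testing, so check it in your woodlot. Make four groups of three traps, at least 15 m apart, and randomly assign the new blend, that blend plus frontalin, and the Atlantic lure within each, keeping terpenes identical.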